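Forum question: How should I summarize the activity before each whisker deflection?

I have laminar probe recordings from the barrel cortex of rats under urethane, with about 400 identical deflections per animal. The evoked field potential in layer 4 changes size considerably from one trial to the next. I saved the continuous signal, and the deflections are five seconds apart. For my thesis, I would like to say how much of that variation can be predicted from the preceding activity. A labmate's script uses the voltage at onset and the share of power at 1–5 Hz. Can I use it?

Best answer: Yes. That band falls short in awake cortex, where quiet and active states differ up to about 20 Hz and the numerator needs tuning over a wide range. Your rats were under urethane, and anesthetized recordings, with their large slow fluctuations, are what the convention was developed for.

For each recording, put aside 30% of trials. Subtract the onset voltage from the first 25 ms of each layer 4 response, and describe the waveforms with two principal components fitted on the training trials.

Your first predictor is the mean voltage in the last 10 ms before onset minus the mean from 1000 to 200 ms before onset. The second is 1–5 Hz power divided by 1–50 Hz power over the preceding two seconds. Check that the script's filters cannot spread the response backward into either window.

Regress the component weights on both predictors, rebuild the test waveforms, and calculate 1 − (summed squared error / summed squared deviation from the mean response). Confirm that shuffling trials destroys the prediction, and report the score with its band.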